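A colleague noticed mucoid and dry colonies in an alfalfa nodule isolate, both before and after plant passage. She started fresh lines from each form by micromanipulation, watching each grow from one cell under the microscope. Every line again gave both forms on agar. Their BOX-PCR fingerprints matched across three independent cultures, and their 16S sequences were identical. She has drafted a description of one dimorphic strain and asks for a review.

Most people would first read this as one strain with two colony forms, and here that reading is right.

It becomes unsafe when the only evidence of purity is streaking or recovery from a nodule. Two organisms can travel together, found one colony and occupy one nodule, so their continued appearance can imitate dimorphism. Such cultures call for five minutes of maximum-speed vortexing with sodium deoxycholate, followed by a check that the descendants breed true.

Her lines, however, each began with one observed cell. There was no founding clump to carry a partner, and both forms arose among that cell's descendants. The matching, reproducible fingerprints agree with this. Detergent dispersal would merely try to achieve the separation she has already made directly, so there is no reason to request it.

The description should go ahead as drafted. She should state how the lines were founded, give the medium and incubation conditions, and include photographs of both forms with their fingerprints. Measurements on these lines can be reported as properties of one strain.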